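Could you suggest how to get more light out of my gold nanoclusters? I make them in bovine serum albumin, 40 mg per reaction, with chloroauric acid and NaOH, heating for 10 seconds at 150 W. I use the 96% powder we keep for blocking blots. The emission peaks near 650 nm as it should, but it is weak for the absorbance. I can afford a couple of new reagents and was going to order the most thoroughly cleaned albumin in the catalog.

Replace the blocking powder first, because reaching at least 98% protein purity will help most. However, treat defatting as a separate decision. It removes fatty acids that enhance emission, and the easier unfolding it offers hardly matters in hot base.

1. If you want only to swap powders, order ≥98% albumin that has not been defatted.

2. For a little more brightness, order ≥98% defatted albumin and palmitic acid. A sixfold molar supplement improves that albumin's quantum yield by around a quarter.

3. Dissolve the acid in ethanol at 15 mg/mL. You need albumin mass × 6 × 256/66,400, which comes to 62 µL per reaction. Add it beforehand or as soon as synthesis ends.

4. Confirm the effect, since it is not established across suppliers. Give portions of one fresh reaction 0, 1, 2 or 6 equivalents and the same total ethanol. Refrigerate them for four days, dilute, and excite at 280 nm. Keep the dose with the largest red band area per unit absorbance.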